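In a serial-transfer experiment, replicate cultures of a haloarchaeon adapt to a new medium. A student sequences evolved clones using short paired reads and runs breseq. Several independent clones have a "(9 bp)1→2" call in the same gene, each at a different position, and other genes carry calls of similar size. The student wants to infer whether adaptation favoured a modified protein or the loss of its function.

Question 1: Why is "the protein gains three amino acids" an unsafe conclusion?

Answer: Haloarchaea commonly carry active insertion sequences, many of which end up between two copies of a short target. Reads are too short to span the element, and breseq may mention only the doubled target. The working interpretation should be a kilobase-scale interruption, which points towards loss of function.

Question 2: Which observations would decide the structure?

Answer: Reads passing from the left and right flanks into opposite element ends indicate insertion. Reads passing through both adjacent copies, anchored in unique sequence on each side, indicate tandem duplication. In flanking PCR with extension for several kilobases, an insertion typically gives a band 0.5–2 kb larger than the ancestor's. Sequencing its ends identifies the element.

Question 3: What should the student report before those checks?

Answer: Each matching call, together with its junctions, counts as one inferred insertion of an unidentified element. It remains provisional because ordinary duplications also occur, and the accuracy of judging by length has not been established.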